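A formulation chemist would naturally trust a drug milled with a carrier once thermal, diffraction and infrared tests all looked right. Yet milling can destroy much of a fragile drug, probably through heat and shear, and still satisfy all three. None establishes how much intact drug remains.

Likewise, a microscopist may see two markers of DNA damage fade and infer repair. In some mutants the breaks persist, possibly because the signalling pathway behind both markers is impaired. In each case, the tests agree because they overlook the same thing.

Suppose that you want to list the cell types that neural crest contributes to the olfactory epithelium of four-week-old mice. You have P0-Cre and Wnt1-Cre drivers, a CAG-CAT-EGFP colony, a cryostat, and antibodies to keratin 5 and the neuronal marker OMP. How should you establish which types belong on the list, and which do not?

Crossing the available lines would give two experiments with one readout, and anything invisible to that readout would vanish from both.

| Case | Agreeing tests | What can escape |
|---|---|---|
| Milling | Three physical signatures | Lost drug |
| Repair | Two signalling markers | Persistent breaks |
| Fate map | Two drivers, one reporter | Unlabelled descendants |

Your list could therefore be too short. With either driver, CAG-CAT-EGFP can leave receptor neurons blank beside labelled neighbours, whereas P0-Cre with ROSA26-lacZ labels a subset. Laboratories differ on this, so test it yourself.

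- Cross the same drivers to ROSA26-lacZ, and score neurons by staining for β-galactosidase and OMP.
- Cross each reporter to a germline Cre. At four weeks, nearly every cell of each type should be labelled.
- Confirm that each reporter recombines at the stage when your drivers act.

Exclude a cell type only on the evidence of a reporter that passes both checks.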